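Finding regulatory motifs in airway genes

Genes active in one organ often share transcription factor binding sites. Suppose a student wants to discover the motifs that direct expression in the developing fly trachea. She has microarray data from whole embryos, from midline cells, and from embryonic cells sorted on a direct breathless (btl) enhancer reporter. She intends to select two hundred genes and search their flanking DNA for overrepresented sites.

The natural first move is to rank genes by enrichment and remove the midline ones. However, this reporter also labels amnioserosa, lateral ectoderm and endoderm, all of which the sorter collects. Even trachealess may rise only about twofold, and motifs from the remaining list could belong to any of these tissues. Treat the ranking as a list of candidates. Check each against in situ annotations or by staining, and search only genes confirmed in trachea. For a specifically tracheal profile, sort again using another enhancer or two overlapping labels, after validating their specificity.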